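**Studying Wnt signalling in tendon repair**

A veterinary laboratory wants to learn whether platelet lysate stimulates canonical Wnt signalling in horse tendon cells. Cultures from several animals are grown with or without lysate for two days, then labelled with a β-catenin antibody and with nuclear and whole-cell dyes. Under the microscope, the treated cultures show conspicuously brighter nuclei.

The customary readout, nuclear intensity, confuses activation with cell-wide accumulation. TGFβ, which platelets contain, can raise fibroblast β-catenin without triggering Wnt transcription.

Instead, subtract secondary-only backgrounds from each cell's nuclear and cytoplasmic means, then divide the former by the latter, cancelling proportional brightening. Compare treatments within animals. Brighter nuclei support activation when this ratio also increases, whereas a steady or falling ratio indicates no enrichment.

Evidence across laboratories is inconsistent and may not transfer to horses. Verify that APC knockdown raises your ratio, and confirm conclusions with AXIN2 expression.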